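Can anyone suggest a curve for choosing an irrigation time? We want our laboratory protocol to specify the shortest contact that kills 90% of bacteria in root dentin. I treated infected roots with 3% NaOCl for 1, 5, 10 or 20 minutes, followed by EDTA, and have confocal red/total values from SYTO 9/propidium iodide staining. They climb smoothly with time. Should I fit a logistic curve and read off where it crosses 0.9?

Hold off on fitting, since 0.9 red may not mean 90% dead. NaOCl followed by EDTA can make the dentin matrix light up red, strongest at the canal and dimmer with depth. Longer contact may add damage, so your curve could rise without additional killing and point to a time that is too short.

Prepare uninfected roots without NaOCl, then give them each contact time plus EDTA. Stain and image them exactly like your samples, at corresponding depths and root levels. You need every time point, because neither a zero-minute nor a saline control carries the same damage. This also tests whether the effect, which rests on slim evidence, occurs in your setup.

Next, reanalyze magnified images, keeping cells within tubules and discarding wall rings and diffuse staining. Once the uninfected series shows hardly any dead cells, fit dead/(dead + live) against time. If cells and matrix cannot be told apart, choose the time from a tenfold drop in culture counts. If your original roots also met NaOCl during shaping, repeat them using saline.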